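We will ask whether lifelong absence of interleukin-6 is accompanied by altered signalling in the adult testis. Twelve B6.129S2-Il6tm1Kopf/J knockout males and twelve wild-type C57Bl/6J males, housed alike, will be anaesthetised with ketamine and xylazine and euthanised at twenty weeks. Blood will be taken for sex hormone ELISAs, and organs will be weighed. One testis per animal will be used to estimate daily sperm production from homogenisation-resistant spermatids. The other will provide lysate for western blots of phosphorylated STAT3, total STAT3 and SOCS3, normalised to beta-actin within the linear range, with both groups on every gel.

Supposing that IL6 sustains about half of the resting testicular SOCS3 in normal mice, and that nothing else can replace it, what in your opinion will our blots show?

I'll start at the source and ask whether these knockouts could still make working IL6. To erase the difference, they would need to retain a substantial share of normal activity. This allele disrupts the second exon with a neomycin cassette and is a well-established functional null, so any residual transcript is very unlikely to supply active cytokine. Compensation by related cytokines is excluded by the supposition.

Next I follow the signal into the tissue. IL6 acts through gp130 and JAKs to phosphorylate STAT3, which drives Socs3 transcription. SOCS3 turns over quickly, so its abundance should track ongoing production. I might worry that abundant germ cells would dilute a change confined to somatic cells, but the stated half already refers to the testis as a whole, and that is what goes into the lysate. A modest change in cell composition would shift the ratio to actin only modestly.

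Then I consider collection. Anaesthesia and handling could disturb signalling, but making appreciable new SOCS3 takes roughly half an hour or more, longer than a prompt dissection. Phosphate can be lost from STAT3 much faster, so I would freeze quickly and use phosphatase and protease inhibitors. With both groups handled alike, proportional extraction losses should cancel, and shared gels read within the linear range should preserve a twofold difference.

I therefore expect the knockout SOCS3 band, normalised to beta-actin, to be clearly present at about half the wild-type intensity. Total STAT3 should be broadly similar, and tyrosine-phosphorylated STAT3 will probably be lower. I would not expect the phosphorylation to halve exactly, because other inputs persist, SOCS3 feedback is weaker, and the resting signal may be faint. The reduction in SOCS3 is the firm prediction.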